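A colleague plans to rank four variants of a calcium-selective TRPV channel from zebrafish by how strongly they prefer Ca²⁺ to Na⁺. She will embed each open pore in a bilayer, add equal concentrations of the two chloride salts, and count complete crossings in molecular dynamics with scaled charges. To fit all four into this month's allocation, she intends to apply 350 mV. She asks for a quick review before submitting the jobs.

Most people would start just as she does, with a strong field that delivers plenty of crossings. But that field can remove the preference being ranked. A charge-scaled CaV1 pore favors Ca²⁺ by tens to one at 100 mV and hardly at all at 200 mV, and simulated TRPV channels suffer a similar loss. If the field acts by loosening calcium's block of sodium, her ranking might mostly reflect how each block withstands that field.

The threshold for her variants need not match CaV1's, so she should run each mixture at 100 mV as well as at 350 mV. She should match effective voltages across variants, using the charge scaling factor times the input field times the box height, and continue until both ratios have useful confidence intervals. That may take tens of microseconds, and the resulting ratios should not be quoted as physiological values.

I recommend starting with two variants this month. She should rank at 100 mV, admitting 350 mV only where the two ratios agree within narrow intervals.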